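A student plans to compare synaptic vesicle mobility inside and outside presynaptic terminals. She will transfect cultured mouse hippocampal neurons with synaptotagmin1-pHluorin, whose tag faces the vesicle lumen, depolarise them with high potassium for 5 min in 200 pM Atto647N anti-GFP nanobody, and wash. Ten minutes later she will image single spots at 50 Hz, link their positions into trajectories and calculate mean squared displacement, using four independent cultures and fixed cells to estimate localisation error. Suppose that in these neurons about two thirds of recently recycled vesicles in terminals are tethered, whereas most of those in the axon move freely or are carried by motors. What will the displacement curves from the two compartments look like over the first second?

The curves describe vesicles only if the spots are nanobodies bound to the tag, so stray uptake or sticking deserves a quick estimate. A vesicle lumen holds roughly 2 × 10⁻²⁰ litres, so at 200 pM only a few vesicles per million would trap a nanobody by chance. This concentration also strongly favours high-affinity binding to GFP over weak sticking, and washing removes loosely held probe. An occasional stuck spot would lower both curves slightly without erasing their difference.

Tethered vesicles explore only a small region, so their mean squared displacement soon stops growing. Free diffusion makes it grow in proportion to time, and steady motor transport makes it grow with time squared.

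Both curves will therefore start near the small offset measured in fixed cells and then separate. The terminal curve will stay low and bend towards a plateau, with some continued rise from the mobile third. The axonal curve will climb more steeply, roughly straight or bending upwards where motor runs contribute, and will lie well above it by one second.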